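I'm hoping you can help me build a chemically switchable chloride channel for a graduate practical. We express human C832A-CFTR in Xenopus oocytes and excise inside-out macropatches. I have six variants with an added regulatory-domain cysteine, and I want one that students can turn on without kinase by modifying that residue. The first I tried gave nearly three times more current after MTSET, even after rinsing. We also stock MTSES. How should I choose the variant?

Choosing that first variant now could have students crediting your cysteine for something the background does anyway. C832A retains native cysteines, and cytoplasmic MTSET boosts it two- to threefold whether or not PKA has acted. Rinsing does not remove the pre-PKA boost. Support for this is narrow and experience elsewhere is mixed, so verify it in your oocytes.

Most importantly, take C832A alone through the following steps before treating all six variants the same way.

1. Establish the leak, then record at least three minutes in 1 mM ATP without PKA.
2. Perfuse 50 µM MTSET until the current is steady, and see whether a higher concentration adds anything.
3. Rinse out the reagent while maintaining ATP.
4. Apply 75 nM PKA and wait for the plateau.
5. Subtract leak and calculate the fold increase, F = I(after MTSET)/I(ATP alone), and the activated fraction, A = I(after MTSET)/I(after PKA).
6. Keep only variants whose F is significantly greater than the parent's across patches. Good candidates may reach ten- to twentyfold, with A from several percent to about a third, but these are not thresholds. Consider both numbers, since a tiny baseline makes F erratic.
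7. In fresh patches, give MTSET after PKA. Stimulation that exceeds the parent's only before PKA supports relief of inhibition, without excluding direct stimulation.
8. For your favorite position, test alanine to assess the native side chain and lysine to mimic the adduct. An adduct may act by disturbing its neighbors, and activity with lysine does not prove that charge is responsible.

Leave MTSES out of the practical. Expect 50 µM to inhibit the parent deeply with no recovery, which you can confirm on a few expendable patches. Normalizing to the remnant is unreliable. For negative charge, validate an aspartate or glutamate mutant, or a cysteine-free background shown to tolerate MTSES.

Finally, have the students record the parent alongside your chosen variant.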